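Microcalorimetry is meant to measure how much heat living tissue produces. Mouse fat kept on ice beforehand, however, gives a depressed resting output even after rewarming, for reasons unknown. Brown fat still responds fully to a stimulant, so the tissue seems healthy.

An assay for the enzyme catechol 1,2-dioxygenase can mislead similarly. Freezing an extract to preserve it can abolish the activity, again without an established mechanism, and a working gene is scored as useless. In both cases, a customary temperature step removes the property being measured without visibly spoiling the sample.

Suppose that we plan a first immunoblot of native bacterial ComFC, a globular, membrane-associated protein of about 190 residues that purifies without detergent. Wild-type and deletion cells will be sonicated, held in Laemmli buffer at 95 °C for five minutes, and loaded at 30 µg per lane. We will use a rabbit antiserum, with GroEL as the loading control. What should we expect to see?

Here too, treated material stands in for fresh, although its components need not tolerate the treatment equally. The heating block corresponds to the ice and the freezer. GroEL, like the stimulant response, may survive and give false reassurance.

Expect the wild-type lane possibly to be as empty as the deletion lane. Despite ComFC's size and solubility, boiling can erase its faint band. Aggregation is plausible but unproven, and the evidence rests on one antibody.

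Before faulting the antiserum or the expression level, sonicate on ice with protease inhibitors, add reducing Laemmli buffer, and divide each extract. Give one half 10–15 minutes at room temperature and the other five minutes at 95 °C. Load equal amounts together, and adopt whichever gives the stronger band that is absent from the mutant.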